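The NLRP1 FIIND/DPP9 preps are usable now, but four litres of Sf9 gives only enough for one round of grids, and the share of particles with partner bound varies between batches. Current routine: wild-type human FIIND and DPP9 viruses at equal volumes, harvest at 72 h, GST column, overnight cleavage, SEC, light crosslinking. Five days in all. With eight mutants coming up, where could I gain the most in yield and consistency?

Assuming you want the ternary complex, I'd expect the biggest gain from adding a third virus expressing SUMO fused directly to UPA at Ser1213. Cleaved FIIND stays folded together and releases little UPA, leaving a weak binary complex that survives pulldown and preparative SEC but dissociates on dilution. This may not hold for every prep, so compare with and without SUMO-UPA by SEC-MALS, uncrosslinked, at 0.5 to 1 mg/ml. Look for a leading peak around 250 to 265 kDa, against 200 for bare DPP9.

Exclude FIIND oligomers on SEC. M1184V reduces them, but could alter your mutants' effects.

Equal virus volumes give different expression ratios as stocks age, so titre them and test FIIND:DPP9 ratios of 1:1, 3:1 and 6:1 in 50 ml cultures, harvesting at 48, 60 and 72 h. Choose by ternary complex recovered, and try High Five cells alongside, as they often yield more.

Alternatively, freeze one large DPP9 batch for all eight mutants. Pilot with wild type: load GST-FIIND onto resin, add free UPA and about one DPP9 dimer per four FIINDs, incubate for an hour at 4 °C, and cleave on the column overnight. Check occupancy before scaling up.

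Downstream, keep SEC fractions narrow and check them by mass photometry, if available, before crosslinking. If complex falls apart on the column, crosslink before SEC, though this also traps binary complex. Graphene oxide or thin carbon grids can cut the concentration needed roughly tenfold.

Screen all eight mutants at 50 ml for expression, autoprocessing and binding before committing litres.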